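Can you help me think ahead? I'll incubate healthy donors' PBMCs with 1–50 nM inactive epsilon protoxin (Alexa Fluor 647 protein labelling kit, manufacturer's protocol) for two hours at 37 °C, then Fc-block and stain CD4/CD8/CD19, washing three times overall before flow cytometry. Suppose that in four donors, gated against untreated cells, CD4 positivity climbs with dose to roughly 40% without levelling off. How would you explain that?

The cytometer measures Alexa Fluor 647 associated with each cell, whether it is on surface-bound protoxin, internalised protein or something else. The positive percentage counts cells crossing a threshold, so it does not measure receptor occupancy.

Leftover dye is one possible source. However, the kit protocol includes a size-exclusion purification, and residual reactive ester hydrolyses in water. The resulting dye is highly charged, enters live cells poorly and should largely disappear over three washes. Producing 40% positivity from nanomolar material would require substantial carryover and retention, which is unlikely.

Nonspecific uptake also deserves consideration, because untreated cells control only for autofluorescence. Monocytes express some CD4 and pinocytose actively at 37 °C, while dead cells retain labelled proteins. Either could inflate the figure, but a live, singlet, CD4-bright lymphocyte gate removes most of them, and resting lymphocytes take up little fluid. If there were no selective binding, the expected picture would be a weak, broadly similar shift in CD4, CD8 and CD19 cells. The existing panel therefore provides a useful check.

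The missing plateau is unsurprising. Fifty nanomolar may be below saturation, uptake of bound protein can continue over two hours, and cells with fewer sites cross the gate progressively as the dose rises.

The likeliest explanation is genuine, dose-dependent protoxin binding to CD4 T cells, probably with some internalisation. MAL, the toxin's candidate receptor, is expressed in human T cells, and the protoxin can bind without being activated. The 40% figure is the fraction detectable under these conditions and gives neither an affinity nor the full size of the receptor-bearing population. Competition with excess unlabelled protoxin, a comparison at 4 °C and median fluorescence for each subset would establish specificity and help separate binding from uptake.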